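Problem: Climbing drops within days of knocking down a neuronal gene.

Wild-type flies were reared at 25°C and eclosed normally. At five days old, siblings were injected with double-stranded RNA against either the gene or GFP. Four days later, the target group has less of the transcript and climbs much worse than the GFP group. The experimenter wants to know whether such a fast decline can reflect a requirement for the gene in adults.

Establish when the RNA first became available. Early impairment can be developmental when flies inherit an RNAi transgene, as when trimethoprim-stabilized Gal80-DD fails to silence nSyb-Gal4 fully at 25°C. That design calls for rearing on the drug at 18°C. These flies first received the RNA as adults, so it could not have affected their development, and cooler rearing would add nothing. Compare replicate cohorts with the injected controls as usual, confirm specificity with a second, nonoverlapping RNA, and interpret the deficit as an adult effect.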